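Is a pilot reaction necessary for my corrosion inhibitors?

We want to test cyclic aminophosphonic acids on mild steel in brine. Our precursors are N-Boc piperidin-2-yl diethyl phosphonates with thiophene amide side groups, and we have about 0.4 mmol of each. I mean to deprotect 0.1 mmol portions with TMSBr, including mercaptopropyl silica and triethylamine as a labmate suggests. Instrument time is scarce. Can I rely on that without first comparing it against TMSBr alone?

Yes. Piperidin-2-yl diethyl phosphonates with sulfur-heterocycle amides are the very class in which bench experience shows this works, and using both additives is the right default when you aren't testing. Leave them out and you should expect some N-alkylation, which would put a second compound on your steel. A comparison would mainly tell you whether you could skip them.

Order and proportions matter. Keep the precursor and 3.5 equivalents of 3-mercaptopropyl silica under high vacuum for 30 minutes or longer. Make a slurry in dry acetonitrile and stir it for five minutes with 6.0 equivalents of triethylamine. At 0 °C, introduce 5.0 equivalents of TMSBr in acetonitrile drop by drop, so that the base remains in excess. Continue at room temperature for 12–48 hours, until all three protecting groups are off.

A reasonable workup to try is filtration, evaporation, aqueous methanol and then reversed-phase desalting. Characterize the products as you normally would. Yields can be as low as roughly 20 percent, so save your remaining precursor for repeats and go straight to the 0.1 mmol runs.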